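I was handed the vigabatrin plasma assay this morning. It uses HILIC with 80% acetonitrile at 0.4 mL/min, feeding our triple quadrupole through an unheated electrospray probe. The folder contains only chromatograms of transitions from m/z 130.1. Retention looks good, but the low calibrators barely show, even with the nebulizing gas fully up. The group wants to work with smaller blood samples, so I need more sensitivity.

That much gas and flow could be pushing my amine into its acetonitrile adduct, which these transitions would miss. I'll scan through the column, recording absolute intensities at 130.1 and 171.1 while varying both flows. If 171.1 still dominates with strong drying, I'll quantify on a skeletal fragment from it, ratioed to the labeled standard's adduct. I can't count on declustering to restore 130.1, and staying with that ion would mean lowering both flows. The evidence comes from another amine on one instrument model, so low plasma spikes will decide between the precursors.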